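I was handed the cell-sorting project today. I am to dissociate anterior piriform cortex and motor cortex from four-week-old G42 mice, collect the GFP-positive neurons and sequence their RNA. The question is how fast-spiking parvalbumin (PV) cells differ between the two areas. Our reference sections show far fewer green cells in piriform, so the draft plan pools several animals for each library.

First I must check that green means the same cell type in both areas. Such sparse labeling could reflect a different population, which pooling would never fix. Piriform G42 neurons are not fast-spiking: they adapt, with about 450 MΩ resistance, 1 ms spikes and a ceiling near 70 Hz. I could mistake cell-type differences for regional ones. Evidence is slim and their PV expression is unresolved, so I will stain sections and patch green cells from both areas, with piriform PV-Cre cells as benchmarks. For sequencing, I will propose PV-Cre reporter mice.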